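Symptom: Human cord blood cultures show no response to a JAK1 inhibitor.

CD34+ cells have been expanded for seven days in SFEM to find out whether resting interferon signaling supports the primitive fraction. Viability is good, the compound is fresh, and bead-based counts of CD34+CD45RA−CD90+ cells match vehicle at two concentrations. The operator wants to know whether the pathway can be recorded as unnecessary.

Possible cause: The medium may conceal a requirement. Mouse stem cells in albumin-containing SFEM differentiate and release inflammatory cytokines, and dependencies linked to basal interferon signaling can go undetected even at higher doses. Whether human cells behave this way is uncertain, so check directly.

Action: Divide each cord unit between vehicle and inhibitor in both SFEM and an albumin-free polyvinyl alcohol (PVA) medium validated for human cells. Titrate in PVA and confirm with a second inhibitor. Measure supernatant cytokines and lineage markers to verify that the PVA cultures really are less inflammatory. On days 3 and 7, calculate R as the absolute treated stem cell count divided by the vehicle count. Test whether log(R in PVA) − log(R in SFEM) differs from zero across donors.

Interpretation: A negative value means that inhibition is stronger in PVA. Albumin might simply bind the compound, so measure free drug or target engagement before crediting cytokines. If neither culture responds despite confirmed engagement, record that no requirement was detected in these two media.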